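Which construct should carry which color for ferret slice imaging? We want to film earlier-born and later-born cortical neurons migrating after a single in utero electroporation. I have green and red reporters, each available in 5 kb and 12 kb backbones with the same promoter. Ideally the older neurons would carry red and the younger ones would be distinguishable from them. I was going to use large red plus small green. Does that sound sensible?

Use small red plus large green, equimolar and well supercoiled. Expect red-only cells to be older on average and double-labeled cells younger. You might expect the large plasmid to dilute out and mark only early neurons, but its bias runs the other way. It appears to stay near the ventricle, entering progenitors of later, more superficial neurons, while small DNA also reaches older cells already departing. The cohorts will overlap. Support is modest and comes from mice, so first compare their final depths within each brain in a ferret pilot.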